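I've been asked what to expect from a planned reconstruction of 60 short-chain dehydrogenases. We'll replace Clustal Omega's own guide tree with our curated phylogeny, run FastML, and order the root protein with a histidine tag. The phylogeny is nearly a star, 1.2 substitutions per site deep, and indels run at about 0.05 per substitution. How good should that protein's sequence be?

We are swapping a program's rough internal estimate for something truer, and counting on a gain at one spot. But an approximate algorithm needn't respond evenly. Most of its results can improve while the one I care about deteriorates.

For Clustal Omega on trees like ours, that is the pattern in simulations, though the reason is unknown. I should expect better shallow ancestors and a worse root. If our protein failed to fold, we might blame ancient biology for an alignment error.

I'll reply that the correct guide tree is likely to hurt here, as it would with PAGAN. We should align with MAFFT L-INS-i (`--localpair --maxiterate 1000`), and even then allow for errors at roughly a fifth of positions. PRANK, which does profit from the tree, can provide a second opinion. If Clustal Omega has to stay, it builds its own guide, and our phylogeny enters only at the FastML step.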